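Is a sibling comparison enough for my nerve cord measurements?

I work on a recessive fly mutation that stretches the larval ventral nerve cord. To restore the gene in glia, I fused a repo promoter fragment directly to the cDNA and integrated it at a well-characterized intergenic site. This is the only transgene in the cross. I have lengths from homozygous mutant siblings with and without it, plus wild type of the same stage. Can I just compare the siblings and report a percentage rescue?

Yes, you can. Plain mutants become a misleading baseline when expression depends on a driver that alters the phenotype itself. The repo-GAL4 enhancer trap, for instance, disrupts repo and can make a long mutant cord longer, so experiments using it need mutants carrying that driver alone.

Your cDNA runs directly from a promoter fragment at an intergenic site. There is no GAL4, and both native copies of repo are intact. The siblings without the transgene are therefore the appropriate baseline.

Call their mean M, the transgenic siblings' mean R, and the wild-type mean W. Report M − R with a Welch 95% confidence interval, treating each larva as one observation. Percentage rescue is 100 × (M − R)/(M − W). Plot the individual lengths as well, so that readers can see the spread.

An interval entirely above zero supports rescue, while a narrow interval around zero means that this construct does little for cord length. As with any promoter fusion, verify its expression pattern before describing the effect as glial.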